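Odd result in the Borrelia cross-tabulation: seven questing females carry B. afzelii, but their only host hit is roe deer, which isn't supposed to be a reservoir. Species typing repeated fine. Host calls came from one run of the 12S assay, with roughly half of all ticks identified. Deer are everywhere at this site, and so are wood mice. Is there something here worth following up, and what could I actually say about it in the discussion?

Most likely those ticks picked up B. afzelii from a rodent meal your assay missed, and fed on deer at the other stage. You can't say which came first, because larval host DNA can survive both molts and be an adult's only hit. Your wood mice fit nicely, though these data can't identify them as the source.

The next possibility is a wrong host call, since a single 12S run can pick up stray deer DNA. Transmission between ticks co-feeding on deer is a distant third.

It merits a modest follow-up. Rerun the seven in triplicate with extraction blanks and some uninfected deer-positive ticks, and add a short rodent-specific qPCR. Deer plus rodent with clean blanks suggests two real meals, while deer alone doesn't exclude a rodent. Larval DNA may not persist everywhere, so check whether repeatable host pairs occur in your other adults. Also compare infection prevalence in deer-positive and rodent-positive adults, because deer blood is thought to clear some infections. Questing nymphs would test the reservoir link better, as they have fed only once.

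For the discussion, you could write: "Seven B. afzelii-positive females yielded only roe deer DNA, which may derive from the larval or nymphal meal. This is consistent with infection from an undetected host at the other stage, and does not demonstrate reservoir competence. Hosts were identified in about half of ticks from a single assay run, so additional hosts may have been missed, and PCR does not establish spirochete viability."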